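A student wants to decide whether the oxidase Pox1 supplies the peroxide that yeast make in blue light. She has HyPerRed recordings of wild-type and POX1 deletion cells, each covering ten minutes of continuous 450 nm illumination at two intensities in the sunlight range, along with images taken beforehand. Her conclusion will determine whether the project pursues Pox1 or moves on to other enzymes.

Most people would first look for a fluorescence rise in wild type that disappears in the mutant.

**1. Why might that wrongly eliminate Pox1?**

Neither strain is likely to brighten, because accumulating bleaching outweighs the sensor's limited response. Expect wild-type traces to hold steady for roughly two minutes and then descend, faster at the higher intensity, although peroxide is increasing. A mutant making less peroxide should fade even more. The timing is thinly documented, so she should check her recordings.

**2. What should she compare instead?**

She should image peroxide-insensitive C199S in both strains under identical conditions. After expressing every cell as a fraction of its pre-illumination fluorescence, she calculates R = sensor fraction/mean C199S fraction, matching strain, intensity and time. Assuming the probes bleach equally, R exceeds 1 when peroxide lessens the sensor's decline.

**3. What would justify pursuing Pox1?**

Wild-type R should rise, especially in stronger light, while mutant R rises less. Both strains should still respond to 0.4 mM added peroxide under minimal illumination, showing that the mutant's sensor works.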